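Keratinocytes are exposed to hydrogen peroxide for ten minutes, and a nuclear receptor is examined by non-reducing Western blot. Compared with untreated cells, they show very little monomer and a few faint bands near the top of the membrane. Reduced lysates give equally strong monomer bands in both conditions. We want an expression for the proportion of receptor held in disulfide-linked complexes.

Divide the receptor into fractions: visible monomer v, monomer hidden from the antibody by reversible oxidation h, and complexes c. Then v + h + c = 1.

If untreated receptor is entirely visible monomer, the fractional band loss is L = 1 − v = h + c. Reducing the lysate returns v + h + c, whatever the split. Neither measurement isolates c, and h may be the largest term. Ratios within the lane omit h altogether.

We therefore need to record size before restoring detection. Block thiols with N-ethylmaleimide before lysis, run a non-reducing lane, and excise it. Reduce the strip, starting at 500 mM DTT for 15 minutes at 65 °C and titrating to maximal recovery. Lay it across a second gel, run with reducing buffer, and blot without saturation.

The diagonal monomer spot D is proportional to v + h. Spots released to that height from larger species sum to C, proportional to c. Hence c ≈ C/(C + D), and h ≈ L − c.

Poor entry of large complexes makes this semiquantitative. Evidence for masking is limited to one protein, so test whether L really exceeds c.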